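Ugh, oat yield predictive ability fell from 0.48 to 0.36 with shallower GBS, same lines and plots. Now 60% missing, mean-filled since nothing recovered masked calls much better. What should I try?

I'd retry the imputers and judge them on yield prediction. At 60% missing, they can beat mean filling even when masked calls are barely recovered, perhaps because faint relationship signals add up across markers. Try random forest (missForest), or rrBLUP's faster EM option, on all lines together, without phenotypes and keeping values continuous. The gain may be small or absent.

Then work through the rest, using a hexaploid oat reference such as OT3098 or Sang. Related oat lines share long haplotypes, so imputing along the chromosomes is probably better still.

1. Check against the deeper data. Since these are the same lines, each should match itself, which quickly exposes sample swaps. Then impose the new missingness on the old calls, mean-fill and rerun the same folds. A result near 0.36 implicates the gaps, while one near 0.48 points to bad calls or lost loci.
2. Call both runs together against the reference. Start with mapping quality of at least 20 and minor allele frequency above 0.05. For inbred lines, drop sites with more than about 10% heterozygotes, which often represent collapsed homoeologues. Compare missingness limits of 50% and 80%, since strict filtering can discard useful information.
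3. Impute with Beagle, using the deeper genotypes as a reference panel. Try an effective population size in the hundreds to low thousands, as the default is far too large for breeding material. Keep test lines out of the panel to see how future candidates would fare.
4. Score masked calls by dosage correlation, as a check on genotype recovery only. Percent correct flatters filling with the common genotype. Mask only a few percent of well-supported calls. If Beagle recovers them poorly, suspect wrong positions, then unreliable calls, then too few informative markers.
5. If prediction still lags, build the relationship matrix from markers observed in each pair, or use KGD, which allows for read depth. Mean filling pulls poorly sequenced lines towards average. Try dropping the worst lines and blending in pedigree too.

Compare everything with mean filling on identical, repeated folds, because a few hundredths can be noise.

For these lines, simply use the merged reads. If future candidates still predict poorly at this depth, resequencing existing libraries is usually the cheapest remedy, and keeping the parents deeply sequenced gives imputation something to work from.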